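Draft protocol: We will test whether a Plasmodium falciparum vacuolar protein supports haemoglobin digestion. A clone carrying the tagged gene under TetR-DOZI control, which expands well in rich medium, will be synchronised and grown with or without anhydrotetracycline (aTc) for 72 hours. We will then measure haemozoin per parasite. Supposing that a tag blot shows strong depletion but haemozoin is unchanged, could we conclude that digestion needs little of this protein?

Comments: Both samples carry the same modification, and one is being trusted as neutral. When a control shares the treatment's effect, real activity disappears into the baseline. Splicing assays suffer this when a supposedly neutral insert suppresses a splice site, so that true suppressors seem to do nothing.

Your aTc culture could likewise be short of functional protein already. Unchanged haemozoin would then lead you to discard a protein that digestion needs in quantity.

TetR-DOZI lines can be functionally impaired on aTc despite good growth, probably through incomplete rescue. The evidence is thin and concerns transport, so for digestion this is a suspicion. Equal arms cannot support your conclusion until you check it:

1. Grow the unmodified parent alongside the clone, each with and without aTc, and harvest at matched stages.
2. Compare each arm's absolute haemozoin per parasite with the parent's, giving confidence intervals.
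3. Blot with an antibody against the native protein, because a tag blot cannot compare abundance with the parent.
4. If both clone arms are low, report an impaired line with no detectable further effect of depletion, leaving the need for normal protein levels unresolved.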